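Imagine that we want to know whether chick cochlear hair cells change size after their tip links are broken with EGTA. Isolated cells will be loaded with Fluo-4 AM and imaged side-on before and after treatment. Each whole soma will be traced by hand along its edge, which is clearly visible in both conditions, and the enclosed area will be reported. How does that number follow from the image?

An image supplies a position and an intensity for every pixel. If a traced outline contains N pixels, each covering an area a in the specimen, the cell's area is A = Na. Its fractional change is N(after)/N(before) − 1.

Mean brightness is a different quantity, the sum of the intensities divided by N. That is where the choice of somatic region can matter. Tip-link breakage dims the lower soma, while the punctate upper part may well stay bright, to judge from nothing firmer than example images and one-cell profiles. A steady contribution to the sum would shrink the fractional change in brightness, so someone estimating a Ca2+ response would start with the lower half.

Intensity, however, does not appear in A = Na. A bright punctum and a dim patch of cytosol count equally per pixel, and the edge remains visible in both conditions, so dimming does not remove any part of the cell from the tracing. Leaving out the upper half would simply discard part of the area we want. Trace the whole soma and compare the areas as planned.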